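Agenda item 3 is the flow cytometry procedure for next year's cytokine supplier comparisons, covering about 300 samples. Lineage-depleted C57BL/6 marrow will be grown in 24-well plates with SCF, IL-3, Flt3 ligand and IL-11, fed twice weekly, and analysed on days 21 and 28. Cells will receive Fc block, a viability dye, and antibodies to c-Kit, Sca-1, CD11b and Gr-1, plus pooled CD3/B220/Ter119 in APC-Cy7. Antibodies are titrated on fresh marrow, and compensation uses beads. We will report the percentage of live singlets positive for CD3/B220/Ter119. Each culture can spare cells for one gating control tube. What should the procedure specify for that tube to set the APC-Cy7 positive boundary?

A fluorescence-minus-one tube is the natural candidate, since it captures autofluorescence and spread from the other dyes, neither of which bead compensation removes. It sets a valid boundary provided that adding the APC-Cy7 antibodies leaves truly negative cells where they were. Titration on fresh marrow supports that only for cells resembling fresh marrow.

After three or four weeks in SCF and IL-3, these cultures are likely to be rich in mast cells, with some macrophages and other myeloid cells. The conditions offer little support for T, B or erythroid cells, so true positives should be scarce. Meanwhile, large granular cells can take up conjugates nonspecifically, and macrophages can bind cyanine tandems in ways that ordinary CD16/32 block does not fully prevent. Three pooled antibodies add to that load. An empty channel would show none of this binding, so a shifted negative population could be reported as lineage positive. Worse, the error could vary with how strongly each supplier's cytokines favour those cells.

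Irrelevant antibodies carrying the same tandem would reproduce much of that background. The fair objection is that isotype controls differ from test antibodies in stickiness and dye loading, so the boundary will be approximate. Yet placed in the otherwise complete panel, they retain the information about autofluorescence and spread while also addressing the error most likely to dominate a small percentage.

Dead cells are already excluded by the viability dye. Tandem breakdown mainly sends signal into APC and is unlikely to create APC-Cy7 positives. Fresh marrow would show where real positives fall, but cannot define background for cultured cells.

Specify each culture's own cells with Fc block, viability dye and the full panel, replacing CD3/B220/Ter119 with pooled APC-Cy7 isotype controls matched for isotype, concentration and manufacturer. Set the boundary at that tube's 99.5th percentile of live singlets on each analysis day. Nonspecific binding is a risk rather than an established finding here, but I am reasonably confident this is the best use of the tube.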